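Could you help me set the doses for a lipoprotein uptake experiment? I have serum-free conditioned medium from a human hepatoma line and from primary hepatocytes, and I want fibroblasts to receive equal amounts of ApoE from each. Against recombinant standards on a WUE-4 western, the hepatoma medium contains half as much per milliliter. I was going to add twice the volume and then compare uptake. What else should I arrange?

A WUE-4 band reflects both how much ApoE is present and how sialylated it is, with sialylated molecules giving less signal even after SDS-PAGE. Hepatoma and primary cells can differ in this respect, and recombinant standards will not compensate. Doubling the volume could therefore overdose one arm and create a false difference in uptake.

Measure the stocks again first. Take two small, matching samples from each and hold them at 37°C for an hour, one with broad-specificity neuraminidase and one with its buffer. Run all four on one gel with your standards and a lane of enzyme alone. Make sure that the slower species have merged into the faster band and that longer digestion adds nothing. Dilute anything that now exceeds the linear range.

Read concentrations from the digested lanes, then use volume = desired ApoE mass / concentration. Give the fibroblasts the undigested stocks, since removing sialic acid could itself alter uptake.

There is no established conversion factor, and few cell systems have been examined, so repeat the paired measurement for every batch.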